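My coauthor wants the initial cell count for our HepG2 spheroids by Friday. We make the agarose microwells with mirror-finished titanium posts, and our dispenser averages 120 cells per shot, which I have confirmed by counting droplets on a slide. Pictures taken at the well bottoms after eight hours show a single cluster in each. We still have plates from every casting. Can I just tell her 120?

Tell her 120 were seeded, which is only an upper limit. Withdrawing even mirror-finished posts can tear agarose, and torn walls snare cells without adhesion, often for days. The shortfall might be a tenth to a half, but that estimate is weakly supported, so measure yours. Seed several wells per casting with fluorescent cells and, at eight hours, scan their full depth. Subtract the cells outside each cluster from 120, then send her the mean, standard deviation, well count and time. Use 120 itself only if the walls are clear.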